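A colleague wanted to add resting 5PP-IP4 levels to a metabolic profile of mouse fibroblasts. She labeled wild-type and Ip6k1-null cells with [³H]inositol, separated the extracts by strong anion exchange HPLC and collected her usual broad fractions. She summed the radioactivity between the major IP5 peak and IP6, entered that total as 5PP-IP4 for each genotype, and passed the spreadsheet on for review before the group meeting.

These totals cannot be reported as 5PP-IP4, chiefly because the window covers two minor peaks. The earlier one is I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, which can rise when IP6Ks are lost. The later one contains 5PP-IP4 and can fall strongly, so summing them hides the change. Even the later peak appears to include another species. The experiment should be repeated as follows.

1. Use cells lacking every expressed IP6K, since an Ip6k1 knockout still has IP6K2. In a double knockout, confirm that IP6K3, IP7 and IP8 are undetectable.
2. Label these cells alongside wild type for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid, and count the lipid fraction too.
3. Prepare two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4, while labeled IP6 with ADP gives I(2,3,4,5,6)P5.
4. Collect fractions narrow enough to integrate the two positions separately.
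5. Divide each peak by the sample's lipid counts and then by the matching wild-type value. Perform at least three experiments.
6. Call the knockout-to-wild-type ratio at the 5PP-IP4 position R, and report 1 − R as the IP6K-dependent share. This will be an underestimate if the co-eluting material increases in the knockout.

She should list any remnant as unidentified. Its presence is no reason to discard the measurement, because most of the resting peak can depend on IP6Ks despite rapid pyrophosphate turnover.

For a supporting check, she can treat cells with 10 mM sodium fluoride for one hour and run polyacrylamide gels. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4. A complete knockout should accumulate only the slower-migrating 1-IP7, which PPIP5Ks make.

These expectations rest on one human line and one separation method. Fibroblasts with fewer pyrophosphates may show a smaller fall, so she needs to measure R in her own cells.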